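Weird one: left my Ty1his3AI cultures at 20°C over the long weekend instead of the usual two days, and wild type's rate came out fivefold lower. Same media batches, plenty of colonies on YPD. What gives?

My best bet is that the cultures reached stationary phase, which can lower the apparent rate severalfold. Although insertions are heritable, the His+ fraction can fall as cells keep dividing, so a late harvest can undercount earlier events despite a healthy YPD titer. Cells with active Ty1 probably get outgrown, though that is unproven, and mobility itself may also drop as growth slows.

- Check the denominator too. Two-day cultures at 20°C may still be growing, so expect a higher titer now, but plenty of YPD colonies doesn't rule out a dilution slip. Compare His+ per mL and viable cells per mL with earlier runs, and check the dilutions and arithmetic.
- Cells settle and clump over a weekend, making sampling uneven. Vortex hard, check under the microscope, and plate both media from the same suspension.
- The incubator may have warmed while the building was empty. Ty1 mobility falls steeply toward 30°C. Check the log or leave a min/max thermometer inside.
- Small counts or earlier jackpots can produce fivefold swings, so compare medians and confidence intervals.

To settle it, start six to ten cultures at a verified 20°C and sample each on days two and four, counting plates after equal incubation. If the drop repeats, culture age matters in your strain. Otherwise, treat the weekend as a one-off. Either way, harvest at a fixed mid-exponential density, such as 10 million cells per mL, after matched doublings, and plate immediately. Repeat any mutant comparisons from that run, since the bias may differ between strains.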